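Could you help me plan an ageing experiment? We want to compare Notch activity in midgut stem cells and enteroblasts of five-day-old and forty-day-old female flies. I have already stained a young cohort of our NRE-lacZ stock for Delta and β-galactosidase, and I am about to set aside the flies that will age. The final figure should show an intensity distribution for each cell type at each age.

Restart both cohorts with E(spl)mβ-lacZ before you invest forty days. NRE-lacZ misses the weak baseline Notch activity of stem cells, so your young reference would wrongly read as zero. The mβ reporter generally detects that activity alongside a much stronger enteroblast signal.

At each age, include reporter-free flies and reporter flies with Notch RNAi controlled by esg-Gal4 and temperature-sensitive Gal80. Keep all groups at 18°C, then shift them to 29°C for the same period, up to a week, before dissection. Match reporter dosage.

Stain for Delta, β-galactosidase and DNA. Use esg-driven GFP to find progenitors, then separate small Delta-positive stem cells from Delta-negative enteroblasts. Take care in old guts, where misdifferentiated cells can retain these markers.

Choose settings that resolve the stem cells, adding a cross-calibrated lower exposure if enteroblasts saturate. Take the mean within each eroded three-dimensional mask, subtract the median of matching reporter-free cells, and plot without thresholding.

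Trust the weak signal once RNAi abolishes it and normal stem cells lacking bright neighbours show it. Avoid claiming fold changes in activity, because reporter linearity is unproven.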